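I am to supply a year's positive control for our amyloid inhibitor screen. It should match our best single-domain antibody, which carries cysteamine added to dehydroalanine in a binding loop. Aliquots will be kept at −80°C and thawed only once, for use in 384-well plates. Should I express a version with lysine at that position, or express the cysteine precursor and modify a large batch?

Repeated freezing and thawing is the obvious worry, but single-use aliquots dispose of it. What gives me pause is that one option changes how the molecule is made. A reaction can alter more than the group it installs, and a copy made another way may miss whatever mattered.

Here, dehydroalanine erases the alpha-carbon stereocenter, and addition returns a D/L mixture. Translation gives only L. The gain could lie in the D form or a subtly rearranged loop, though neither is established. Lysine could leave me with a weak control that flatters every screened compound.

Matching charge and size doesn't assure the adduct's gain, so I'll modify the precursor. I'll start small, treating reduced, desalted protein at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C, then 500–1,000 equivalents of cysteamine for about an hour. LC-MS will set the times. Since mass can't reveal the epimer ratio, I'll reassay the large batch against the original before aliquoting.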